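The labelled wall of *Chlamydia* inside a host cell can keep its total signal for hours after the probe is washed away. The wall looks stable, but it is being rapidly renewed, with retained label entering as fast as old label goes.

Conversely, a tagged protein can look absent from plant organelles called peroxisomes while efficiently carrying RNA into them. Possibly the tag promotes its breakdown or export after arrival. In both cases, the amount present conceals the traffic passing through.

**Exercise**

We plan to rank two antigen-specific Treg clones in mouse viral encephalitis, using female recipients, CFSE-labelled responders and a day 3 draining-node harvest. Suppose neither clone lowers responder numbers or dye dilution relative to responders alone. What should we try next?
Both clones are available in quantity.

**Solution**

This ranking also treats a standing amount as a rate, although losses help set it. Division corresponds to label incorporation or protein import, and emigration to removal. Controls lose divided responders, whereas Tregs appear to keep them in the node while limiting their division. An effective clone can thus show higher counts and more dilution on day 3, and be wrongly abandoned.

Retest both clones, following the cells that leave. Sample draining node, spleen and brain on days 3, 4 and 5, with three to five mice per group daily. Rank on absolute responder counts and dye profiles together, favouring the clone that lowers both across sites without increasing apoptosis.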